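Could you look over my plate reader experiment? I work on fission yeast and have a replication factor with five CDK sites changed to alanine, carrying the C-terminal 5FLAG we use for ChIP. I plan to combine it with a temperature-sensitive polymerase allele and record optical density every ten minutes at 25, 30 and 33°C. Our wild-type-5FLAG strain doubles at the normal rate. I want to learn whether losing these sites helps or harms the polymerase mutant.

Rebuild the five-alanine allele without FLAG before you combine anything. Amplify the mutated stretch, leaving out the tag, and swap it for a counterselectable ura4 cassette at the native locus. Use a diploid if the gene is needed for growth. Sequence from start codon to native stop, since some sites may fail to transfer.

Normal doubling of wild-type-5FLAG shows only that the normal protein tolerates FLAG. Even in the polymerase background, that control would miss a defect requiring both modifications, and your curves could be precise yet point the wrong way. In budding yeast, adding TEV-9Myc reportedly turns net1-6cdk from a suppressor of mitotic exit mutants into an enhancer.

Next, cross, germinate at a permissive temperature, and genotype the spores. Load several independent doubles alongside single-mutant siblings, making sure your temperatures bracket the polymerase mutant's limit. Compare slopes of log optical density during exponential growth.

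I am extrapolating from a single, partly unpublished case. Adding both FLAG alleles in the polymerase background will tell you whether it applies to your protein.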